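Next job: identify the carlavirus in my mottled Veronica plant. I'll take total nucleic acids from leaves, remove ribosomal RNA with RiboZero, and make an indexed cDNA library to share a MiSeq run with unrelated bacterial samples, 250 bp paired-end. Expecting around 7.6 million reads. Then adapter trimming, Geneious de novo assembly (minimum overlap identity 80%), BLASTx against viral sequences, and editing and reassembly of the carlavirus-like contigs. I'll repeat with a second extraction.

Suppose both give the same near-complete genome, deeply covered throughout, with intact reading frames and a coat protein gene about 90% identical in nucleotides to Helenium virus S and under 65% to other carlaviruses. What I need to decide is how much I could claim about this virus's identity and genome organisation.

An assembly takes each base from many overlapping reads, so scattered MiSeq errors are outvoted at deep coverage, while read pairs tie neighbouring stretches together. Could the permissive 80% overlap setting still give a false genome? The same wrong join would have to arise from two extractions while preserving both coverage and reading frames, which is very unlikely. Closely related variants might merge into one consensus, but that would change neither the species nor the gene order.

The carlavirus species boundary is about 72% nucleotide identity in the coat protein or replicase gene. At 90% to Helenium virus S and under 65% to the others, I can confidently report an isolate of Helenium virus S infecting Veronica.

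I can also report the organisation as assembled, which for a carlavirus should be the replicase, three triple gene block genes, the coat protein and the cysteine-rich protein, giving coordinates and predicted protein sizes for each. I'll deposit it as a near-complete consensus genome, with RACE needed only if I want the exact ends.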